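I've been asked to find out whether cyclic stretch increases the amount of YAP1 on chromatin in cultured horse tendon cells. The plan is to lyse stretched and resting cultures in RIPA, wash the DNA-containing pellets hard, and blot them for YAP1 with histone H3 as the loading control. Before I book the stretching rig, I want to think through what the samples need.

A rushed blot could report "no YAP1 on chromatin" when I had simply poured it away. RIPA washes YAP1 out of the DNA pellet of cultured human skeletal muscle cells, and crosslinking the intact cells with dithiobis(succinimidyl propionate), or DSP, keeps it there. Horse tendon cells may behave differently, so I'll start with DSP and carry an uncrosslinked partner for each condition.

What matters most is crosslinking before lysis. For the equivalent of a 10 cm dish, my steps are these:

1. I'll rinse the cells and add 6 mL of 1 mM DSP in PBS for 30 minutes at room temperature, then quench for 15 minutes with 180 µL of 1 M Tris pH 8.0.
2. I'll extract in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus RNase and protease inhibitors.
3. After 10 minutes at 15,000 × g, I'll rinse the pellet five times with 400 µL PBS.
4. I'll sonicate it in 100 µL of that buffer minus guanidine, then digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C.
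5. I'll spin for 30 minutes at 20,000 × g, cleave the crosslinks with DTT in sample buffer, and blot both fractions.

If these cells resemble human muscle, about half the retained YAP1 will be released while H3 stays pelleted. DSP could also catch YAP1 that was never bound, so a binding claim will need a mock digest and ChIP-qPCR.

Whether stretch moves YAP1 into the nucleus is a question for ordinary fractionation. That works in several human and mouse cell types, but labs get differing results, so I'd compare it with immunofluorescence. For the washed pellets, I'm ordering DSP and adding it as soon as stretching ends.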